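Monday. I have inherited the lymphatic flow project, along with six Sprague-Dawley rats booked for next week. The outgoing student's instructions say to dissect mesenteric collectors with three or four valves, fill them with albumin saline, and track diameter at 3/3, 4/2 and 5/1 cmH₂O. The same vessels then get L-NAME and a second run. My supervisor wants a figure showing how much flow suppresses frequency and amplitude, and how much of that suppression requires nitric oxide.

If I follow those instructions, I will probably get two flat curves from perfectly healthy vessels. Segments that long seldom react to a 4 cmH₂O gradient, apparently because their resistance keeps shear low.

Does this figure need the length? It doesn't, so I'll cut two-valve pieces. Most should slow without help, to somewhere near half their resting rate. I can then run the pressures, confirm recovery to at least 75% of baseline amplitude, give 100 µM L-NAME for 20–30 minutes, and repeat.

If my supervisor wants long vessels too, I'll load their lumens, pipettes and tubing with albumin saline containing 1 mM L-arginine and call the result an enhanced response. I mustn't reuse those for blockade, since arginine can outcompete L-NAME and make the effect look independent of nitric oxide. The blocked group gets its own unsupplemented vessels. Going up to 1 mM L-NAME would just erode contractions.

The evidence behind all this is slim, so I'll use the first rat to try one short and one long segment on our pipettes.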